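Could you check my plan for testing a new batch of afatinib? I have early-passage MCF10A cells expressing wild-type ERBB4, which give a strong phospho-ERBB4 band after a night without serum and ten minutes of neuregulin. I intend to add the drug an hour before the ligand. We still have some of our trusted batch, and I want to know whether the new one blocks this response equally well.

Go ahead with the short stimulation. It becomes unreliable when someone uses a match to wild type to declare an ERBB4 variant non-activating, since such differences may emerge only after days of growth factor deprivation. You are comparing two drug batches on one wild-type receptor, and the immediate ligand response is exactly what you want to block.

1. Starve matched wells overnight.
2. Pretreat for one hour with identical dilution series of the two batches, holding the solvent concentration constant.
3. Add your usual neuregulin dose for ten minutes. Include solvent-only wells with and without ligand.
4. Lyse on ice with phosphatase inhibitors, then probe for phospho-ERBB4, total ERBB4 and a loading control.
5. Using phospho/total ratios, calculate the remaining response as (treated − unstimulated)/(stimulated − unstimulated), taking the reference values from the solvent-only wells.
6. Fit an inhibition curve for each batch, and repeat on separate days.

Accept the new batch if its half-maximal concentration and maximum inhibition match the old batch within your normal assay variation.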